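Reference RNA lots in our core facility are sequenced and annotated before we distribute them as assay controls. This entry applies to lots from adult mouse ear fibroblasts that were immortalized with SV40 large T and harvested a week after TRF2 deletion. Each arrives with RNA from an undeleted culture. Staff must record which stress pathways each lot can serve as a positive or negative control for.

1. Provisionally mark deleted lots as having induced p53 targets. Large T leaves the p53 gene in place, and lasting telomere damage can raise its targets and arrest the cells.
2. Test Hallmark p53 enrichment against the undeleted partner, and inspect Cdkn1a, Mdm2 and Gdf15 together. Cdkn1a alone is not specific, and the narrow evidence may not extend to ear fibroblasts.
3. Assign the final label from those results. Issuing a lot as p53-negative merely because it expresses large T could make a sound assay appear faulty.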